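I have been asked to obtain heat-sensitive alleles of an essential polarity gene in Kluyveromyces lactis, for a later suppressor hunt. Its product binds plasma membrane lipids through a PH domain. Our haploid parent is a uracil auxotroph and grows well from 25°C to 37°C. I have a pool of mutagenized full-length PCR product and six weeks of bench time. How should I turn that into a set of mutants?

The obvious fear with a less familiar yeast is that warmth will kill the parent too, but ours tolerates the whole range.

What gives me pause is that I would be treating temperature as a dial for damage to one protein, when it also changes the cell around that protein. If some of those changes are protective, turning the dial further can make a defect disappear. My protein depends on membrane lipids, and cells adjust their membranes when heated. A single hot plate could thus hide good alleles, and I would wrongly blame the mutagenesis.

There is a precedent in Saccharomyces cerevisiae lacking BOI2, where several full-length boi1 mutants stop growing at 35°C but manage quite well at 37°C. Increased PI(4,5)P2 may be propping up their faulty PH domains. That is one gene in one background, so I have grounds for extra plates, but no prediction of where my mutants will fail.

I will put the library on a centromeric plasmid and shuffle out a wild-type URA3 copy on 5-FOA at 26°C, with the chromosomal gene deleted. That route works for BOI1 where integration has not, perhaps through slightly higher expression. Replicas will go to 26°C, 33°C, 35°C and 37°C, with a thermometer on each shelf. I will pick every colony that grows cool and fails anywhere warmer, including those that revive at the top. Serial dilutions beside the parent will then set each allele's temperature for the suppressor hunt.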